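A microscopist would naturally assume that a dye selective for RNA stays selective in the next organism. Take QUMA-1, which reveals four-stranded RNA in human cells. Put it on fixed malaria parasites and much of the glow comes from DNA, probably from arrays at chromosome ends. The staining looks fine, and it takes digestion with enzymes to expose the source. So a signal's meaning depends on what else in the sample can produce it. Now try this plan.

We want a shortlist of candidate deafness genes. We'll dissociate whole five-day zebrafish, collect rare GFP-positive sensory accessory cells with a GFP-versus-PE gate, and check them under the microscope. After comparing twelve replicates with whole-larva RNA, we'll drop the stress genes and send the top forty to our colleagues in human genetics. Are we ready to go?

Notice that we're reading one glow as one source, in a sample containing every organ. Any rival source will be filed under our target's name. Our gate is the dye, and our version of the DNA may be digestive cells, which might autofluoresce or express a little GFP. We could send our colleagues hunting for deafness among digestive enzymes.

You see, pancreatic transcripts are so abundant, and so confined to that organ, that a few co-sorted cells can lift them above stress genes and real markers alike. The gate and microscope don't exclude that. So first run reporter-negative siblings, image the viscera, and test a pilot sort for elastase, trypsin and chymotrypsinogen. If those are enriched, cut away the viscera. Then search down to your known markers, even past the hundredth gene, and send only candidates confirmed by in situ hybridization in intact larvae.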